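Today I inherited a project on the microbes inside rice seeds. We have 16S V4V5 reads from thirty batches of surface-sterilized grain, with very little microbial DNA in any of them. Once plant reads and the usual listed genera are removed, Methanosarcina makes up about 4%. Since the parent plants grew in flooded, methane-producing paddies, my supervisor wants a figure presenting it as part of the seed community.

Before drawing anything, I must get our blanks sequenced with the same primers that picked up Methanosarcina. That means extraction blanks, collection blanks, rinse water, and no-template reactions, including any that looked negative on the gel.

Methanogen DNA can show up in an extraction with no sample in it. Our list would not catch that, since the surveys behind it concentrated on bacteria. The paddy connection is appealing, but a stray sequence would look equally convincing. Nor does 4% reassure me. If we discarded nine-tenths of the reads, every survivor's share rose tenfold.

I will reopen the raw table and compare counts and prevalence for each single-nucleotide variant. Any match with a blank needs a look at the plate map and the rest of the run, in case real seed DNA crossed over. I will also run SourceTracker against the controls and extract more grain independently.

If the variant recurs in seeds and stays out of the controls, my caption can call it a probable resident. Similar representation in blanks makes it a possible contaminant.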